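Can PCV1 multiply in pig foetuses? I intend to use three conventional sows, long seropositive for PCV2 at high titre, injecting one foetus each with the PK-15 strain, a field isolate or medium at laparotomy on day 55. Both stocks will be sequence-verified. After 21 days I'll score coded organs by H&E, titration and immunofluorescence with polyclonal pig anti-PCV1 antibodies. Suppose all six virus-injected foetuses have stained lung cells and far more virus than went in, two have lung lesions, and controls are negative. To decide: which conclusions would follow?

Recovering far more infectious virus than was injected cannot be explained by leftover inoculum, and stained lung cells show where viral antigen is accumulating.

The sows' PCV2 history deserves a thought, because polyclonal anti-PCV1 antibodies can cross-react with PCV2. For that to mislead me, PCV2 would have had to reach all six virus-injected foetuses while sparing the medium-injected littermate in every sow. Long-standing immunity makes transplacental infection unlikely to begin with, and the stocks are sequence-verified, so that pattern is implausible. Maternal antibodies will not interfere either, since they do not normally cross the pig placenta. The negative controls also argue against nonspecific staining.

The lesions carry less weight than the virology. Two of six infected foetuses against none of three controls is compatible with virus-induced damage, and coded scoring protects against biased reading, but those numbers are too small to establish the cause, estimate a frequency or rank the strains. Direct injection also bypasses the placenta, so the findings apply to foetuses once virus has reached them.

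I would conclude that both the PK-15 strain and the field isolate multiply in pig foetuses inoculated at day 55, with the lung as a site of infection 21 days later. Lung lesions accompanied infection in two animals and suggest possible pathogenicity. PCV1 can multiply in pig foetuses.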